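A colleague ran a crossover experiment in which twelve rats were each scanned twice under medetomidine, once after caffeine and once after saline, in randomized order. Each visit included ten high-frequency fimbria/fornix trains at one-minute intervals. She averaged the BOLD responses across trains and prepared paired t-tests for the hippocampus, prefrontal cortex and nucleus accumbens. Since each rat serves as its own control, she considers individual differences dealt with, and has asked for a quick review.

Pairing removes stable differences between rats, but this stimulation produces a difference that can change between visits. About half of sessions begin with a hippocampal response that long outlasts the train, a likely sign of afterdischarges. In these sessions, even late hippocampal responses are larger, while prefrontal responses may be smaller. A rat that switches state contributes a difference that looks like a caffeine effect, and omitting early trains will not remove it.

I recommend this reanalysis.

1. Scale every hippocampal trace to its starting baseline, without filtering away slow elevations.
2. Hide the conditions and classify all 24 sessions individually, placing the cutoff between the two clusters of first-response recovery times. This matters most: never copy a rat's label from its other visit. If there is only one pattern, do not split.
3. Give all three regions the hippocampal label, as the accumbens may look brief in either state.
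4. Tabulate states by condition. Unequal prolonged fractions shift the pooled effect by (p1 − p2) × D, where D is the amplitude gap between states, estimated from saline sessions.
5. Convert responses to 100 × (signal / baseline − 1), taking the 12 seconds before each train as baseline. Average trains five to ten per session and region, and inspect train one on its own.
6. Fit amplitude ~ treatment × state with a random intercept for rat, and read off the caffeine effect within each state. If only prolonged sessions are plentiful enough, draw conclusions about those alone. Analyze time to peak likewise.
7. Verify that the scatter following train one narrows within classes, and that the conclusion survives removing doubtful sessions.

Keep the paired comparison of all rats in the report. Caffeine might alter the probability of afterdischarges, which would be a finding and could bias the within-state estimates. Twelve rats cannot rule this out. The BOLD marker is also indirect and rests on small samples, so hippocampal recordings would be a worthwhile check.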